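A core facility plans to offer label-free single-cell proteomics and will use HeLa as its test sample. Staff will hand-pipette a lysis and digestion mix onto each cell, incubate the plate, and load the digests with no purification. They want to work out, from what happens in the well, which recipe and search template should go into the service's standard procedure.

Disulfide bonds conceal peptides from standard database searches. Proteases leave those bonds intact, so the customary mix with no reducing agent leaves cysteine peptides undetected in manual single-HeLa digests. It follows that the mix needs a reductant. With 250 µM dithiothreitol (DTT) and no alkylation, those peptides appear, total precursors climb by approximately a fifth, and proteins increase more modestly.

Why should uncapped thiols stay free? The likely reason is that acidifying the digest slows their reoxidation, but residual DTT or cold storage could also explain it. The procedure does not depend on the answer, because it retains all three: after digestion, add 1 µL of 1.5% formic acid to about 4 µL, keep it cold and inject without clean-up.

Since nothing has been alkylated, the template must specify unmodified cysteine, with fixed carbamidomethylation removed.

Outcomes differ across labs, so the facility should measure its own benefit. Compare cysteine precursors, total precursors and proteins with and without DTT, using like-sized cells on one plate, shuffled injections and no matching between runs. Draft the standard procedure with DTT included.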